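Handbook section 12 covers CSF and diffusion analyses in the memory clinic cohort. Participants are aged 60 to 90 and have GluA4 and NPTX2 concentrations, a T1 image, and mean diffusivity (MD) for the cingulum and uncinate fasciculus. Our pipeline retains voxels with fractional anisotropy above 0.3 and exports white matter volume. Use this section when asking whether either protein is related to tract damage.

Enlarged ventricles may lower CSF concentrations and raise measured MD together, mimicking a biological link despite anisotropy filtering and white matter adjustment.

1. Regress ventricular volume on intracranial volume and standardize the residual, because larger heads normally hold larger ventricles.
2. Fit each tract's model with and without this residual, separately for GluA4 and NPTX2, because their sensitivity may differ.
3. Compare coefficients and confidence intervals in identical participants, because significance alone can mislead.
4. Describe substantially weakened associations as inseparable from enlargement, because adjustment removes real degeneration along with any artifact.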